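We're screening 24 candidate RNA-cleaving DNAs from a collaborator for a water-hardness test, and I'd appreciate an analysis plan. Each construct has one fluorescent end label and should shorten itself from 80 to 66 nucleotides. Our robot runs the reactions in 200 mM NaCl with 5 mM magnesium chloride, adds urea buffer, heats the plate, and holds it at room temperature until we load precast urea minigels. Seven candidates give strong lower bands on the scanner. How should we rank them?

Hold off on ranking by intensity, because the robot's holding step could be creating those bands. In salty urea, some guanine-rich DNAs refold within minutes and then migrate like shorter molecules. Your top scorer might never cut, and a single label cannot reveal the other fragment.

1. Repeat the reactions and stop them with EDTA at 10 mM.
2. Remove the sodium by ethanol precipitation followed by a 70% ethanol wash, then dissolve in 7 M urea with EDTA and no extra salt.
3. Delete the holding step. Once a gel is ready, give a few samples five minutes at 90 °C and load them immediately.
4. Add a different dye to the opposite end of each remaining hit. Scission produces separately coloured 66- and 14-nucleotide bands, whereas folding leaves both colours together.
5. Send all-DNA versions through the original robot program. Lower bands in those lanes cannot be RNA cleavage.

Don't assume that switching to formamide solves this, as that is untested. Rank only the confirmed cleavers, using time courses prepared as above.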